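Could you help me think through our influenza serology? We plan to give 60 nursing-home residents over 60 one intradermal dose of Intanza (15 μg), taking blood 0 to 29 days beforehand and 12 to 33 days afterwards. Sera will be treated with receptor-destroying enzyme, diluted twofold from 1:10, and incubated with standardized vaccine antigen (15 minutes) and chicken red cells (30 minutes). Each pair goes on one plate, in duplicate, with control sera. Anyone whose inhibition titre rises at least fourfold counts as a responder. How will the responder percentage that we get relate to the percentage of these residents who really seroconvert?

Haemagglutination inhibition on paired sera is the standard measure of influenza seroconversion. Enzyme treatment removes nonspecific inhibitors, and running each pair on one plate cancels most variation in antigen and red cells. Reading error is usually within one dilution, so duplicates will seldom give a fourfold rise by chance.

The wide sampling windows deserve a moment's thought. Baseline titres barely move over 29 days unless influenza infection intervenes. Older adults have met influenza many times, so vaccination produces a recall response that is well developed by day 12, peaks at roughly two to four weeks and has waned little by day 33. An early bleed might miss an occasional slow, borderline responder, but that is small beside the sampling uncertainty with 60 people, roughly 12 percentage points either way.

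Score each strain separately, using the usual convention that a baseline below 1:10 must reach at least 1:40. Your responder percentage should then closely match the percentage of these residents who really seroconvert.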